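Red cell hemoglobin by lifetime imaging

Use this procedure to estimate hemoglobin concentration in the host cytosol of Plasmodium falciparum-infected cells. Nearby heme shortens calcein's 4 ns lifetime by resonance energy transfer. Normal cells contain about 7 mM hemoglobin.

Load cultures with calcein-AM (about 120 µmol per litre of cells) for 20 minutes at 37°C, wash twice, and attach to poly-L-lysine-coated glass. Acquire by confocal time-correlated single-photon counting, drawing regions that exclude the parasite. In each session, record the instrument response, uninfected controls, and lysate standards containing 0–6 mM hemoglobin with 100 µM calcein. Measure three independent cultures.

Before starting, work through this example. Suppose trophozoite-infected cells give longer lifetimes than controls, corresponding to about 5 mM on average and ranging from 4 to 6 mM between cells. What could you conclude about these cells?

Let's put the possible quenchers side by side. At 7 mM hemoglobin we have 28 mM heme, or roughly one heme every 4 nm, well within energy transfer range. Lowering that concentration should lengthen calcein's lifetime appreciably.

Could calcein also quench itself, so that cells holding less dye merely look dilute? Even with complete trapping, 120 µmol per litre of cells gives roughly 0.17 mM in cell water, a spacing of about 20 nm. Self-quenching needs millimolar concentrations, so we would need over ten times more dye. Ordinary differences in loading or leakage won't matter, and our 100 µM standards sit in the same dilute regime.

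Next we check the calibration range. Our controls, at about 7 mM, lie just above the top standard and have the shortest lifetimes, so their absolute value is less certain. However, the infected cells, at 4 to 6 mM, fall within the standards, and their longer lifetimes are observed directly against controls from the same session. Excluding the parasite keeps that comparison on host cytosol.

We can conclude that these trophozoite-infected cells have a lower cytosolic hemoglobin concentration, by roughly 30% on average and about 15 to 45% in individual cells. That fits the parasite consuming hemoglobin while salt and water enter the host compartment, and the spread plausibly reflects parasite maturity along with measurement noise. To turn concentration into the amount consumed, we would also need the host cytosol volume.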